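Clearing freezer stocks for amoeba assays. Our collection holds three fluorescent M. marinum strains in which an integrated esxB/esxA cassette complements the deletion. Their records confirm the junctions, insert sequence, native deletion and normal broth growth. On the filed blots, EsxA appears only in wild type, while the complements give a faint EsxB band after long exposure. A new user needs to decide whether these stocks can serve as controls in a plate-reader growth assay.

A complement can grow about as well as wild type in amoebae while its EsxA stays undetectable, probably because very little protein suffices.

1. Keep all three stocks and provisionally expect near-wild-type growth. Their genotypes qualify them, and a missing band does not overturn that.
2. Record expression separately. Trace EsxB that is absent from the mutant lane indirectly supports EsxA production, because the genes are coexpressed.
3. Commit to reporting all three, so that the outcome cannot influence selection.
4. Infect Dictyostelium with each stock, wild type and the mutant at matched loads, because the references define the scale. Read fluorescence for about 72 hours at 25°C.
5. Compute (complement − mutant)/(wild type − mutant) from fold changes at a time fixed beforehand. Zero means no rescue, and one means full rescue.
6. Run at least three independent experiments to estimate uncertainty, and clear stocks that consistently approach one. This check matters because the supporting evidence is narrow.
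7. If rescue fails, examine the lipid PDIM by thin-layer chromatography, because its loss can impair growth while leaving hemolysis normal.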